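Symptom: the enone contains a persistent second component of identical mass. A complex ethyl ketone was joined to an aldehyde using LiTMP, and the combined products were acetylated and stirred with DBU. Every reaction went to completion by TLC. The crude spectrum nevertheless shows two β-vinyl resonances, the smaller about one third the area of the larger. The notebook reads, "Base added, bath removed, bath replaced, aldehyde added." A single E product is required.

The E/Z ratio from this sequence can depend on how warm the lithium enolate became two reactions earlier. Roughly 3:1 is what to expect above −30 °C, whereas stopping at −50 °C can give almost entirely E. Adjusting the elimination is the natural response, but E1cB chemistry need not funnel every aldol diastereomer to one alkene. Neither extra DBU nor recooling the enolate is a dependable cure.

First, identify the components. The E β-vinyl proton normally lies downfield, around δ 6.6 in a simple enone or δ 7.0 in a dienone. An NOE between the α-methyl and γ-protons confirms it. Then look for the highest temperature reached before aldehyde addition. An unmonitored spell out of the bath makes warming the leading suspect.

Repeat the preparation as follows.

1. Fit an internal thermocouple. Add LiTMP (2 equivalents) dropwise to the ketone in THF (about 0.05 M) at −78 °C and stir for 30 minutes.
2. Bring the solution to −50 °C in a controlled bath for 20 minutes, avoiding overshoot. This is the essential correction, and it is normally enough for full conversion.
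3. Cool back to −78 °C, introduce the aldehyde (1.5 equivalents), and stir for 2 hours. Quench with aqueous bicarbonate, chromatograph and pool the adducts.
4. Treat them with acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes. Add pH 7 buffer and purify.
5. Stir with DBU (35 equivalents) in THF overnight at room temperature. Quench with pH 7 buffer, record the crude ratio and purify. Expect about 60–65% overall.

Salvage the earlier batch by separating its isomers.

The mechanism is unsettled, and the warm ratio is based on a narrow range of polyketide ketones with a saturated aldehyde. It is only an estimate for enals, and other bases or simpler ketones may differ. To check your substrate, carry small warm and cold enolizations through identical eliminations.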